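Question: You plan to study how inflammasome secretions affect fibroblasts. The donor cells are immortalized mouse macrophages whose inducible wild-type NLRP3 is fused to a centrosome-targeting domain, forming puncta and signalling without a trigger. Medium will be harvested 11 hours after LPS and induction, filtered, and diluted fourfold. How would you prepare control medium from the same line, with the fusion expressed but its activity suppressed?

Model answer: The protein to be inhibited is activated by being concentrated on a scaffold. That matters when choosing a drug, because compounds that latch a protein in its off state may lose their hold if crowding makes that state less stable.

The customary choice, MCC950, is such a latch, and gathering NLRP3 at the centrosome probably loosens the closed NACHT domain that it secures. The supposed control would contain nearly the full amount of IL-1β. Fibroblasts would respond alike to both media, and a real inflammasome effect could be dismissed.

This kind of clustering can confer MCC950 resistance on wild-type NLRP3 even if the drug precedes expression. It does not follow that NACHT is bypassed, and inhibitors with other mechanisms remain effective. I would titrate CY-09 at 1.5–6 µM and RRx-001 at 0.1–0.5 µM, starting 30 minutes before LPS and inducer. For each, I would choose the dose that lowers IL-1β most while sparing a trimerized pyrin domain, a control for effects outside NACHT. I would then match drug carryover between the media, and verify suppression by ELISA in every control batch.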